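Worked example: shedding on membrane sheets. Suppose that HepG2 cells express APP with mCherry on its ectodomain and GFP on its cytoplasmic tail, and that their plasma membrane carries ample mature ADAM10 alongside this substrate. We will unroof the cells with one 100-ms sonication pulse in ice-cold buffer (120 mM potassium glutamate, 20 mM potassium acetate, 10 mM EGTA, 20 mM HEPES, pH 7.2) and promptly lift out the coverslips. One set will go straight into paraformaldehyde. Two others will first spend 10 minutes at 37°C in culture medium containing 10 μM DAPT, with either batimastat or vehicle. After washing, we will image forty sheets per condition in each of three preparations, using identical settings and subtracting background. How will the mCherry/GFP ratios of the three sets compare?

Let's draw the substrate in the sheet. ADAM10 releases the mCherry-bearing ectodomain, which washes away, while GFP stays on the membrane stub. DAPT stops γ-secretase from releasing that GFP, so shedding should lower the ratio. Enzyme and substrate already share a membrane, and cleavage needs neither ATP nor cytosol.

We might worry that EGTA strips the catalytic zinc. It does bind zinc tightly, but to erase the effect it would have to inactivate most of the enzyme and leave it inactive throughout the incubation. Here the exposure is brief and ice-cold, the zinc is held by three histidines, and the ectodomains face the glass. We then move the sheets into chelator-free medium, which greatly dilutes any carryover. Some slowing is possible, but loss of the effect is unlikely.

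Next we ask what else separates the sets. The immediately fixed sheets miss ten warm minutes, during which loosely attached material could leave or GFP tails could be lost. Losing whole APP molecules removes both colours, while DAPT and the absence of cytosol limit selective tail loss. Any remaining drift is shared by the batimastat and vehicle sets, so it should largely cancel between them. All three are also fixed and imaged alike, so fixation effects on the fluorophores should scale their ratios similarly.

We therefore expect the immediately fixed and batimastat sets to have similar, high ratios, and the vehicle set to be clearly lower. Batimastat may sit slightly below the starting value if inhibition is incomplete. The vehicle ratio should stay above zero, because not all APP will be accessible or cleaved in ten minutes. The gap between batimastat and vehicle measures metalloprotease shedding on the sheets, consistent with ADAM10 activity.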